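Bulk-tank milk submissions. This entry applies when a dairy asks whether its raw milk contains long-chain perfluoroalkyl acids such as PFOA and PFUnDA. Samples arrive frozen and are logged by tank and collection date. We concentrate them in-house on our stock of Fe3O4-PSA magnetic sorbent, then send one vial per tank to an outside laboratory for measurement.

Most newcomers would wash off fat with acetone and submit an ammoniated methanol eluate, following cartridge practice. On this sorbent, that wash can carry away most of the PFAS.

1. Extract 2 g of milk, plus labelled standards to track losses, with 2 mL water, 2 mL acetonitrile (0.1% formic acid) and 1 g sodium chloride.
2. Centrifuge, freeze the supernatant (−20 °C, one hour) and filter, because fat must leave before loading.
3. Dilute 1 mL twentyfold with water and adjust to pH 6, which keeps the sorbent charged.
4. Vortex with 20 mg of sorbent for ten minutes and separate magnetically. Excess can reduce recovery.
5. Sonicate in 2 mL acetone for 30 seconds. **Keep the acetone**, because it elutes the analytes without base.
6. Remove the sorbent, evaporate nearly dry under nitrogen and redissolve in 200 µL methanol. Ship in PTFE-free polypropylene to avoid contamination.

Evidence across sorbent sources is lacking. Check each new lot by measuring every fraction from blanks and spiked milk, adding labels after elution to expose losses.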